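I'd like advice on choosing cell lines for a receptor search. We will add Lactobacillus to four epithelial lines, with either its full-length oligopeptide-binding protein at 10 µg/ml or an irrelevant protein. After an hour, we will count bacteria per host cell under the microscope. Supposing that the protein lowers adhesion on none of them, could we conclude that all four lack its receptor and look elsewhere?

Unequal cell density is the familiar worry when comparing lines, but you are counting per cell against each line's own control. The weak point is the assumption that an occupied site becomes unavailable. If the occupying molecule can also grasp the thing being excluded, that site becomes a new landing place.

A full-length oligopeptide-binding protein can do exactly this. It settles on the epithelial cell, reattaches to lactobacilli, and can push adhesion up tenfold or more. A line with plenty of receptor could thus show no inhibition at all, and your rule would throw out the very material you need. An increase wouldn't prove that the bacteria normally use this protein, either, since you would have supplied the tether yourself.

Screen with a truncated competitor. Remove the N-terminal region, as dropping the signal peptide alone may not suffice, and express the substrate-binding domain. Use flow cytometry with antibody-only controls to verify that it has lost binding to bacteria, and to see which lines it binds. On those lines, test it alongside the full-length and irrelevant proteins at 0.1–10 µg/ml, going higher if needed for saturation. If a saturating fragment has no effect, other adhesins probably suffice there. Take forward the lines on which the fragment reduces adhesion, even if the full-length protein raises it.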